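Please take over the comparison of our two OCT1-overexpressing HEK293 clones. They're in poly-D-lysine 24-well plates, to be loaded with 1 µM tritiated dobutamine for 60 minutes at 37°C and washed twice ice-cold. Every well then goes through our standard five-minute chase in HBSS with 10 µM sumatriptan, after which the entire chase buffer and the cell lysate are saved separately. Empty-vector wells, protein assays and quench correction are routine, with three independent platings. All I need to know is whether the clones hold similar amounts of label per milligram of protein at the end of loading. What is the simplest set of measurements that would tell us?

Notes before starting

The quantity wanted is label in the cells when loading ends, but the lysate is collected five minutes later, after a warm or room-temperature chase could have moved some out. OCT1 runs in both directions, and sumatriptan is a substrate, so it can exchange with intracellular dobutamine and compete with its reuptake. A clone with more transporter could lose a larger share. Lysate counts alone might therefore hide a real difference or create a false one.

Fortunately, the whole chase buffer is saved. Whatever was in the cells after washing must be either in that buffer or in the lysate, so adding the two recovers the starting amount regardless of how fast each clone releases it. That makes separate no-chase wells unnecessary. Loss during the two ice-cold washes should be small because transport is greatly slowed, and leftover medium or surface binding should be similar across wells and visible in the empty-vector controls.

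Sixty minutes may well be near a plateau, where accumulation says little about transporter abundance. That would matter for comparing uptake rates, but I've only been asked how much label they hold. Likewise, dobutamine is a catechol and could be methylated, oxidized or trapped in acidic compartments, yet the tritium still counts as label in any of those forms. I don't need a time course or chromatography.

HBSS and lysate will count with different efficiencies, which the routine quench correction handles. Poly-D-lysine should keep cell loss during a short chase minor, so lysate protein remains a fair denominator.

I'll count the chase buffer and lysate from each well, convert both to dpm, scale any aliquots to their full volumes, add them and divide by that well's protein. Then I'll compare the clones across the three platings, with the empty-vector values processed identically alongside, and report the ratio and its spread. I have little doubt that those two counts and the protein assay will answer the question as asked.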